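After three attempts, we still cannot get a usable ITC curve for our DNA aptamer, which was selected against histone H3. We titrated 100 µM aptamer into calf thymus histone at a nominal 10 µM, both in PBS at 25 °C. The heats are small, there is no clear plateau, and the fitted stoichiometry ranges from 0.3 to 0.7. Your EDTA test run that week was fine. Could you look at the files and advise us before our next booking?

I don't have the files here, but the likeliest problem is the calf thymus histone. It contains only a fraction of H3, carries modifications and binds DNA nonspecifically, which would explain the low stoichiometry and missing plateau. Even the arginine-rich fraction (type VIII-S), traditionally called H3, can be mostly H4, H2A and H2B. Lots may differ, but your H3 is probably well below 10 µM.

Switch to recombinant H3 or, if you selected against a peptide, that exact peptide, which is also less prone to aggregation. Refold the aptamer, dialyse both partners against the same selection buffer, including any magnesium, and remeasure their concentrations. Start with 200 µM into 20 µM, checking beforehand that mixing causes no cloudiness. Run aptamer into buffer and a scrambled control into H3.

If heats remain small, try 15 or 37 °C, since binding enthalpy varies with temperature. Failing that, fluorescence anisotropy or biolayer interferometry needs much less material.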